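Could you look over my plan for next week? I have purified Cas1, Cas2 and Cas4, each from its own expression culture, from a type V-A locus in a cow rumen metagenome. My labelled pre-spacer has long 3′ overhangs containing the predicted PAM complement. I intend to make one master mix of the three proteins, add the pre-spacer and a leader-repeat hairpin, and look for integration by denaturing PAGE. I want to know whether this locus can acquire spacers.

Give Cas4 a head start. Separately purified type V-A Cas1 can switch off Cas4 cleavage, so your master mix could leave the overhangs untrimmed and make a working locus look dead.

Use 20 mM HEPES pH 7.5, 25 mM KCl, 10 mM MgCl₂, 10% DMSO, 0.01% Tween 20 and 1 mM DTT, which Cas4 needs. Incubate 10 nM pre-spacer with only Cas4, at about 5 µM, for 30 minutes at 18 °C. Adjust dose and time until shortened DNA persists, since Cas4 can consume it entirely. Then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. After 30 minutes at 30 °C, stop with EDTA and proteinase K.

The evidence is qualitative and comes from Francisella proteins, so run your master mix alongside, plus a reaction lacking Cas4. Confirm the integrase on pre-trimmed DNA, assay Cas4 with and without Cas1, and exclude stray nucleases with a catalytic mutant. Sequence junctions before claiming PAM removal. A co-expressed, co-purified complex of all three proteins is your alternative.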